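A Listeria lineage screen, dear student, is meant to pick out relatives of a contaminating strain by amplifying one marker gene. Yet very close relatives can lack that gene, probably deleted by mobile elements, and get discarded as strangers.

Similarly, papillomavirus integration is detected when a break spoils a PCR target. Breaks outside that short target leave the signal intact, so those integrations go uncounted. Both tests recognise one version of something and report the others as missing. Now for your proposal.

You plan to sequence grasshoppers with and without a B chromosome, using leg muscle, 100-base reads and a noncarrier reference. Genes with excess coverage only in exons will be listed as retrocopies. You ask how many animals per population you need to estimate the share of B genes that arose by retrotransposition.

Your aligner is another selective test, counting only sequence that resembles the reference. An old duplicate's altered introns, like the markerless relatives, could drop out while its conserved exons register. This happens in some fishes, and I would suspect it here. More animals would only make an inflated retrocopy share more precise.

Exon-only excess cannot establish retrotransposition, so budget for carrier and noncarrier long reads before settling numbers. Use a genomic aligner first: raised coverage throughout, with many more variants in introns, indicates a complete duplicate. That pass can miss real retrocopies, so separately realign candidate reads, including clipped and unmapped ones, with splice-aware GMAP, looking for directly joined exons. Then spend your replicates confirming each structure in other carriers.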